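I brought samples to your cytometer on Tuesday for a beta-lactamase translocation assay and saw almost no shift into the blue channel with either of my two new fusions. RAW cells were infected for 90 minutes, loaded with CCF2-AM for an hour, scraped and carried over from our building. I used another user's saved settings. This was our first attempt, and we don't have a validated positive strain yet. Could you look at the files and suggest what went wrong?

I can't see the files here, but my first suspects are the borrowed settings and dye loss on the way over. Without a positive control, this run doesn't tell you whether your fusions are delivered.

Start by plotting green against blue for live single cells. Loaded, uninfected cells should be far greener than unstained ones. Then consider these causes.

1. The settings may be wrong. Both channels need the 405 nm laser, with filters near 450/50 for blue and 525/50 for green, so check that green wasn't the FITC channel off the 488 nm laser. Turn off inherited compensation, set voltages on your own unstained and loaded cells, and use the blue to green ratio.

2. If green is weak with the right settings, the dye probably leaked out, as macrophages pump it out readily. Load with 1 µM CCF2-AM for 60 to 90 minutes at room temperature in the dark, and keep 2.5 mM probenecid in every buffer from loading onwards. Scraping also tears cells, so lift them gently in cold PBS with EDTA, add a far-red viability dye, carry them on ice and run them promptly.

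3. If live cells are bright green with no blue, delivery may be low. Try MOIs of 10 and 50, spin the bacteria on at about 500 g for five minutes, and compare 90 minutes with three hours. Make sure the secretion system and fusions are induced.

4. The fusions may be faulty. Blot for TEM-1, test lysates with nitrocefin, and check that the tag leaves the signal end free, usually the N terminus for type III and the C terminus for type IV. If a type IV candidate stays negative once the controls work, try tagging the other end or using Cya at each end before ruling it out, since the usual orientation doesn't suit every substrate.

Before booking again, get a known effector fusion and a secretion mutant. Meanwhile, cells transfected with cytosolic beta-lactamase will validate the dye and instrument. Check a spare well under a microscope with suitable filters before scraping, too. Blue cells there would put the problem in handling or acquisition, and you can score by imaging instead.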